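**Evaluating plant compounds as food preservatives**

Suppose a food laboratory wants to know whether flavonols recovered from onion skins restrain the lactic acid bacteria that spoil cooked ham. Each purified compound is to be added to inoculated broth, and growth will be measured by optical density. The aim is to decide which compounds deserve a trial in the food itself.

Failure at a high concentration is insufficient grounds for rejection. In reference-strain Staphylococcus aureus broth cultures, quercetin, kaempferol and galangin lose inhibitory effect at two to four times their minimum inhibitory concentration. Results vary among laboratories, so measure the spoilage strain's own response without presuming its shape.

Test twofold dilutions spanning 8–512 µg/mL alongside growth and solvent controls. Read every well, subtracting a sterile compound blank of equal concentration, and confirm any high-dose decline in inhibition with viable counts. Shortlist each compound that prevents growth at any step, noting the concentrations that work.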